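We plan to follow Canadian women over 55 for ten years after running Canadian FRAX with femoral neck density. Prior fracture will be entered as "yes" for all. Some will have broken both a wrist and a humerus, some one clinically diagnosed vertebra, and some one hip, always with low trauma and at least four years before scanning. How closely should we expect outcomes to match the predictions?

Best answer: Most people would worry about the surge in risk just after a fracture, but your four-year gap puts you beyond the two-year window for recency adjustments.

Notice instead that three different histories get an identical entry. A value that represents a mixture blurs whatever is distinctive about its members. Mapping a visual neuron's total response, for instance, can miss differences in how much of the scene each of its inputs covers.

Here the "yes" blurs site and number, so expect more fractures than predicted in your first two groups. Uncorrected, some of those women would be wrongly placed below a treatment threshold.

The sizes come from one registry and can't be reasoned out. For the wrist-and-humerus group, multiply major osteoporotic probability by 1.3 and hip probability by 1.7, although the excess after exactly two fractures may be smaller. For the vertebral group, multiply only major osteoporotic probability, by 1.3. Leave the lone hip group unadjusted. Record both sets of predictions, and compare outcomes within each group.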